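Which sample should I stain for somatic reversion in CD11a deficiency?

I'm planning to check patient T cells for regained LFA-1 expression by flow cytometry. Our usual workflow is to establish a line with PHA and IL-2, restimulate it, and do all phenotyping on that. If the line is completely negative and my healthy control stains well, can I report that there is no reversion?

No. These lines lack detectable surface LFA-1 even when the patient has revertants. Deficient cells multiply normally with CD3/CD28, while revertant memory cells apparently fail to with that or PHA. The evidence for that failure is slim, so run a five-day division-dye assay on unsorted cells if you hope to grow them.

For detection, stain uncultured blood mononuclear cells for CD11a and T cell subsets. Revertants can be just 1–3% of the sample. Sort any distinct positive population, sequence *ITGAL* without expansion, and base your report on that result.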